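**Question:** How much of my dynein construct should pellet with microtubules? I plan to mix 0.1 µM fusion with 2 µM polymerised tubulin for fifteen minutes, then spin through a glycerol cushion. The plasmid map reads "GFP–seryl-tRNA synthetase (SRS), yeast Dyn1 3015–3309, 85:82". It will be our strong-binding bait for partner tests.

**Best answer:** That name asserts an alignment between two helices, but the actual junctions are what set it. Where alignment controls a binding site, moving a junction by one helical turn can change the affinity while leaving a perfectly respectable protein.

Your fragment has circulated under both 85:82 and 89:82 labels, and it behaves as the latter, the weak one. With a loosely determined Kd around 8 µM, expect only about a fifth of the active protein to pellet. Partner binding may be understated too.

For strong binding, graft Dyn1 3097–3220 straight onto SRS's coiled coil, without the native stalk or linkers. Its Kd is near 1 µM, so about two-thirds should pellet in your mixture. Before testing partners, titrate both constructs with excess polymerised tubulin, T, and fit fraction bound = Bmax × T/(Kd + T).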